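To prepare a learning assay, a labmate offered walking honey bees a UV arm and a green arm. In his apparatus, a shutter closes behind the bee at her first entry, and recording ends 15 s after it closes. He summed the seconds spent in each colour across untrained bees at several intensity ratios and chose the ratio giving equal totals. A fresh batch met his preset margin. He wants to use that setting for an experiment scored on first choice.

The shutter gives every bee that chooses exactly 15 s in one arm and none in the other. That makes his calibration suitable for first choice.

Matching on time goes wrong when animals are free to leave and one light keeps them longer. That light then tends to be dimmed until fewer enter it, so equal totals conceal unequal choices. With UV against green, this would ordinarily be a real concern.

Here the apparatus fixes the stay. Total UV time is 15 s multiplied by the number choosing UV, and total green time is 15 s multiplied by the number choosing green. The totals can be equal only when the counts are equal, so he has already balanced first entries and confirmed the balance in fresh animals. Measuring departures or running a second calibration would add nothing.

He should keep the ratio and begin training, with the same shutter timing. As usual, he should alternate the colours between sides and give his controls the same light exposure as the trained bees.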